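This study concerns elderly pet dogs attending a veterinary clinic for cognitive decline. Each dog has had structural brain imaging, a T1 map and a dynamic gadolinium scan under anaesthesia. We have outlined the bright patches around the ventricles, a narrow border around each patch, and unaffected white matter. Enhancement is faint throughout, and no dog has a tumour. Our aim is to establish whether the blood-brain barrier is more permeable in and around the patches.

**Rationale.** The Patlak slope, PS, reflects permeability times vessel surface, so slopes alone cannot answer this question. We will also analyse the intercept, fractional plasma volume (vp). It is an imperfect guide to surface, since a patch with fewer, wider vessels can hold ample plasma behind relatively little wall.

**Procedure.**

1. We will discard mask voxels whose cerebrospinal fluid probability exceeds 0.05, inspecting the canine segmentations by eye.
2. We will estimate PS and vp from each dog's region-averaged concentration curves.
3. Both will be compared across regions. Human findings conflict on whether vp rises or falls in lesions and their borders, and may not transfer to dogs, so we will establish each direction here.
4. We will plot PS against vp to check for overlapping ranges and straight, roughly parallel trends.
5. The main analysis will fit `mmrm(PS ~ region + us(region | dog), data = d)` in R, then repeat it with `+ vp`.
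6. One table will show regional vp, its coefficient, and both sets of contrasts with confidence intervals.

**Sensitivity analyses.** We will separate vp into each dog's mean and regional deviations, and add age, sex and vascular risk factors. Because both parameters can rise near the ventricles, we will calculate depth from voxel distances as d_cortex / (d_cortex + d_ventricle), form three equal-volume bands of unaffected white matter, and compare patches with the matching band. An extended Tofts refit will probe whether coupling between PS and vp comes partly from fitting.

**Interpretation.** Unadjusted contrasts will describe leakage per tissue volume. An excess that persists after adjustment will suggest greater permeability without proving it. An excess that disappears will leave the question open, because vp is noisy and adjusting for widened vessels can conceal leakier walls. Estimating permeability itself would require dividing PS by an independent surface measurement.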